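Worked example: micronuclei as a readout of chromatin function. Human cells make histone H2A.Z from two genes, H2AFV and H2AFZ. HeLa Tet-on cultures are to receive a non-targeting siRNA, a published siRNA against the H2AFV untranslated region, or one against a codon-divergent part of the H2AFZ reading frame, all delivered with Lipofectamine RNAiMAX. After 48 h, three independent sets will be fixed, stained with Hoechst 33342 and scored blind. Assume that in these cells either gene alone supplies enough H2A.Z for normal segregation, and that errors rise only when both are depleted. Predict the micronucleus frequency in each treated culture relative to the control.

Your prediction depends on how much H2A.Z survives each treatment, so follow it from transcript to micronucleus. Each siRNA enters the cytoplasm, loads into Argonaute and directs cleavage of a matching message. The important possible detour is cleavage of the other isoform's message, which would turn a single knockdown into a double one. The proteins differ by only three amino acids, but siRNAs recognise nucleotides, and these genes have distinct untranslated regions and many synonymous differences. Your reagents target exactly those differences. Cross-silencing would have to remove a substantial share of the second transcript to matter, which is unlikely with these designs. Isoform-specific RT-qPCR would confirm that.

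Next, synthesis of the targeted protein falls, while existing molecules stay in nucleosomes until turnover or replication dilutes them. Some will remain at 48 hours, but that only moves the cells closer to the control. Meanwhile, the untouched gene keeps supplying H2A.Z, in an amount that you have stipulated is sufficient. Even the loss of the more abundant isoform therefore leaves segregation normal.

Finally, a lagging chromosome or fragment must be left outside a daughter nucleus, acquire an envelope and remain in an attached cell to be counted. Arrest or detachment could hide such events, and an unrelated off-target effect could add some, but nothing here suggests either on an appreciable scale. Two days allows roughly two divisions, and the control shares both the lipid exposure and HeLa's spontaneous errors.

You should expect both the H2AFV and the H2AFZ knockdown to give about the same micronucleus frequency as the non-targeting control, a ratio near 1 for each. The baseline will be above zero, probably a few percent of cells as a rough estimate. Under your assumption, a rise would require depleting both genes together.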